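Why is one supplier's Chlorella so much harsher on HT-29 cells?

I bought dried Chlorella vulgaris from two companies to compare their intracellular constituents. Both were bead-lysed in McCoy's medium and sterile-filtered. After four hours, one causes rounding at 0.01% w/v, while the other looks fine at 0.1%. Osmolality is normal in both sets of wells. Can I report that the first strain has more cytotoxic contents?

That report could blame the strain for a difference in how it was harvested and dried. Even freshwater algae retain growth-medium residue, which can account for a gap this large. Your filter lets it through. Osmolality cannot clear it either, because even 0.01% pure NaCl adds only around 3 mOsm/L.

Start over and rinse both powders before lysis. Gently mix 200 mg into 2 mL of isotonic medium, pellet as softly as possible, and keep the liquid. Do this twice. Bring back to 2 mL and bead-lyse at 4°C. Replace filtration, which may lose lipophilic compounds, with ten minutes at 200 × g.

Run rinsed and unrinsed versions together for four hours, diluting tenfold from 1% down to 0.0001%, with equivalent doses of the rinses. If the gap shrinks and the rinses cause rounding, removable material contributed. Rinse again if the second rinse still harms cells.

Check protein and pigment in each fraction too, as leaky algae can yield a deceptively mild extract. Call the culprit "washable material" in your report, since salts are unproven and soluble algal compounds remain possible.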